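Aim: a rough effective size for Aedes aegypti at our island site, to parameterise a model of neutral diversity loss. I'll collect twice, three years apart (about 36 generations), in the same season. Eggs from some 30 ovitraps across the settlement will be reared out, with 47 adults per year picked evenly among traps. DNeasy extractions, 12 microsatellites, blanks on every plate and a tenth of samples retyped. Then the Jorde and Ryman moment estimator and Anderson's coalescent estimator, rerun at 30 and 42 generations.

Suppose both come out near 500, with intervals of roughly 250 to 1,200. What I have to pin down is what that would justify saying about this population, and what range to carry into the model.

The quantity being measured is allele frequency change, which starts among the breeding adults. At an effective size of 500, 36 generations produce a standardised variance of roughly 36/1,000, or 0.036. Sampling 47 adults twice adds about 0.021, which both estimators allow for. The drift signal is therefore comfortably detectable with 12 microsatellites.

Alleles next pass into eggs, where one female's offspring can be overrepresented and mimic drift. However, 47 adults spread evenly over 30 traps give only about 17 same-trap pairs. Even if all were full siblings in both years, sampling variance would rise by about a third, and the corrected size would be roughly 640. Females do spread eggs among traps, but the actual sibling count is probably lower than this, so the bias should sit well inside the interval. Rearing losses should be nearly random with respect to these markers, and the blanks and retyping cover most laboratory error.

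Alleles can also arrive from elsewhere. Steady immigration can damp drift, while a pulse from a distinct source can exaggerate it. On an island, either is probably modest unless traffic is heavy or the population was recently replaced, which a burst of new alleles would suggest.

Finally, change is converted to size through the generation count, which dormant eggs make uncertain. The estimate scales about proportionally, so 30 to 42 generations moves 500 to roughly 420 to 580.

The result would justify reporting a variance effective size of several hundred, approximately a harmonic mean over those three years, and not a count of mosquitoes. Agreement between estimators is reassuring, although they share the same data. The model should use 500 centrally and 250 to 1,200 as the main range, widened to about 200 to 1,400 for generation uncertainty. Without immigration or mutation, that means losing about 0.1% of heterozygosity per generation, or roughly 1.2% per year.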